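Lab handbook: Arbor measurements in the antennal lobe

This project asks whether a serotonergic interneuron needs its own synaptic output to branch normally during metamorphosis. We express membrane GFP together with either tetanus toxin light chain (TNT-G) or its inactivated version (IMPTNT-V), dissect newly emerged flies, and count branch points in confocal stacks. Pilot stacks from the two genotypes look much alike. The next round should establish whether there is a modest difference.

Both pilot genotypes express a toxin construct. IMPTNT-V can slightly alter branching and may retain some activity, so matching arbors could both be abnormal.

1. Raise GFP-only flies alongside both lines, with matching driver and background, to establish normal branching. If time is short, drop regions and keep both controls.
2. Count dendritic and terminal branch points separately in singly labeled cells, because opposite changes can cancel.
3. Calculate the means R (GFP only), I (inactivated) and T (active). Report T − R, I − R and T − I with confidence intervals to separate the total change, the control's shift and the active toxin's additional effect.
4. Call IMPTNT-V neutral only if the I − R interval excludes meaningful shifts. When I lies between R and T, T − I may understate the effect. Evidence for this shift comes from one cell type, so measure ours.
5. Compare GFP brightness, since faint branches get missed.
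6. Repeat with Kir2.1 before crediting lost activity, because disrupted vesicle trafficking could impair growth directly.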